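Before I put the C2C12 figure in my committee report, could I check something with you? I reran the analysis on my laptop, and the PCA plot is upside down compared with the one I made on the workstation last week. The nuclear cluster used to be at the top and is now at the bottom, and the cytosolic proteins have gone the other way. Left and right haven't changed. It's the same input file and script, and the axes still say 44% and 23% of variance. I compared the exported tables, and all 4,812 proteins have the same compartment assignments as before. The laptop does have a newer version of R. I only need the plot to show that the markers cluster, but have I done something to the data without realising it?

No, your data are fine. The sign of a principal component is arbitrary, so a different R version or linear algebra library can return the same axis pointing the other way. Your PC2 has simply flipped, which leaves the distances between proteins and the clustering unchanged. The matching variance percentages and 4,812 identical assignments are just what you'd expect.

Either plot can go in the report as it is. If you'd like it to match last week's, multiply the PC2 scores by -1 before plotting, along with the PC2 loadings if you show them. To keep the orientation consistent on both machines, have the script flip PC2 whenever the nuclear markers' mean score is negative.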